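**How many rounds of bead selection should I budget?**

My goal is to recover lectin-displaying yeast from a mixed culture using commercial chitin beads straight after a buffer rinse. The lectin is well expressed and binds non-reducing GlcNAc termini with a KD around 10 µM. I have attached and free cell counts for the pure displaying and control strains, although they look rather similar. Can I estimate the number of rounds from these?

**Best answer:** Partially digest the beads with chitinase and repeat your counts before estimating rounds. Untreated chitin may expose too few chain ends for a cell to grip several at once, and repeating a nonselective capture will enrich nothing.

Run a time course with mixed endo- and exochitinases to create ends, then wash out the released sugars. Test both strains on digested and untreated beads, and base your estimate on the gentlest treatment giving selective attachment to intact beads. The evidence is narrow, so confirm enrichment with a known mixture.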